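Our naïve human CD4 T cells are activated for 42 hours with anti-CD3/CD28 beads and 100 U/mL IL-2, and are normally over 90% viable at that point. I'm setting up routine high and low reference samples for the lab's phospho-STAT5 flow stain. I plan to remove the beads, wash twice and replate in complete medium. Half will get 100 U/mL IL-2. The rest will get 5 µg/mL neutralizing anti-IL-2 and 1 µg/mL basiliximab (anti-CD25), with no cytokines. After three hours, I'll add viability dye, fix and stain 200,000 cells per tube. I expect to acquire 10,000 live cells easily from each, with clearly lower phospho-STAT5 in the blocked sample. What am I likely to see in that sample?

I first need the blocked cells to survive. Activated T cells can die without IL-2, but that generally takes many hours to days, so three hours should cost little from a start above 90% viability. Even if I lose three quarters of the 200,000 cells in staining and only 80% of the rest are alive, I have 40,000, four times the target.

Next I wonder whether their own IL-2 could outrun the block, since secretion may continue after bead removal. The neutralizing antibody is about 33 nM. Assuming a million cells per mL, even a generous 10 ng/mL of new IL-2 is only 0.65 nM, leaving about a hundredfold excess of binding sites. Two washes should make carryover negligible.

Cells could recapture IL-2 locally before it is neutralized, so CD25 coverage matters too. Basiliximab at 1 µg/mL supplies about 4 × 10¹² molecules per mL. At 100,000 receptors per cell, I need to cover 10¹¹, giving a fortyfold excess at a concentration well above its dissociation constant. Signalling through the remaining beta and gamma chains needs roughly nanomolar free IL-2, which the neutralizer should prevent.

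Will the existing signal fade in time? STAT5 is dephosphorylated over tens of minutes once input stops, and receptor-bound IL-2 is cleared on a similar scale, so three hours allows several half-lives. Other STAT5 cytokines are washed away, and I would expect little new IL-7 or IL-15 from CD4 T cells. Meanwhile, 100 U/mL should keep the high-affinity receptors occupied in the high reference.

I therefore expect a mostly viable blocked sample that easily yields 10,000 live cells, with phospho-STAT5 clearly below the IL-2 sample and probably near baseline. I would set up the references as planned.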